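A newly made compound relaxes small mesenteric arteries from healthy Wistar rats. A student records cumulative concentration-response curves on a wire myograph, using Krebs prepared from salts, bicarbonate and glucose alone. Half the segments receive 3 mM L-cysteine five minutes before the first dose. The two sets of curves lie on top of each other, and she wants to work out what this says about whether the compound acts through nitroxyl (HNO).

Suppose cysteine leaves a fraction f of the relaxing signal intact. Matching the control response then takes 1/f times the dose, so:

ΔpEC50 = control pEC50 − cysteine pEC50 = log10(1/f).

The fold shift is 10^ΔpEC50. If higher doses cannot replace the lost signal, the maximum falls, which also counts as inhibition.

Overlap means that f is near one. This happens if HNO is absent, but also if scavenging fails. In chelator-free Krebs, cysteine can miss even the HNO donor Angeli's salt. Copper may convert HNO into nitric oxide, although that explanation is unproven. Her curves cannot separate these possibilities and are inconclusive.

She therefore needs conditions in which f is demonstrably small for genuine HNO:

1. Include about 26 µM EDTA throughout.
2. Run the compound and Angeli's salt, each with and without the same cysteine pretreatment, in every experimental group.
3. Estimate ΔpEC50 and the change in maximum, with confidence intervals.

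Inhibition of both supports HNO without proving it. Inhibition of Angeli's salt alone argues against extracellular HNO. If neither is inhibited, the assay has failed.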